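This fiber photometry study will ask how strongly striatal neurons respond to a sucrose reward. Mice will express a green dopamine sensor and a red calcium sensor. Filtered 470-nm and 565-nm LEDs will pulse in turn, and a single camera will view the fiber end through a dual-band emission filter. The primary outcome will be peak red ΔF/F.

Pulse timing alone does not guarantee a pure red signal. Some 565-nm LEDs used in widefield imaging also emit near 425 nm, which can pass their excitation filter and might excite the dopamine sensor. We will therefore add a precautionary 450-nm excitation longpass. Green-only and sensor-free implanted mice will be recorded under both LEDs at study settings, and their 565-nm difference scaled to experimental green brightness. An appreciable value will prompt recordings with and without the longpass to trace its source. If it is negligible beside the calcium signal, red traces will be analyzed without unmixing.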